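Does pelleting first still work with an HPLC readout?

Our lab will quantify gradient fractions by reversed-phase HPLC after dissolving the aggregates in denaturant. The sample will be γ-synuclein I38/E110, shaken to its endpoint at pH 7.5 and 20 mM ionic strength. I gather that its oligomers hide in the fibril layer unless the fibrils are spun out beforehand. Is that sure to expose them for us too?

Yes. The separation is finished before HPLC begins, so your readout changes nothing. These oligomers settle into 50% sucrose just as fibrils do, but remain in the supernatant after half an hour at 100,000g in buffer.

Quantify that pellet, then put the supernatant straight onto a 10–50% gradient for four hours at 113,000g. Monomer stays on top while oligomers descend. Use electron microscopy on the bottom fraction before assigning all of it to oligomers, in case some snapped fibrils are mixed in. Keep your HPLC assay and run both spins in that order.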